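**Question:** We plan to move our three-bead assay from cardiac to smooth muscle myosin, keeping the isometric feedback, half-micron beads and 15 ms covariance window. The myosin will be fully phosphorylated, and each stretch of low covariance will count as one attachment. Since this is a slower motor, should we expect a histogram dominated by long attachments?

**Best answer:** The attachments should be long, but your histogram depends on an indirect signal holding steady throughout each one. The longer an episode lasts, the more chances such a signal has to lapse and cut it into pieces.

With cardiac myosin under feedback, covariance can jump for less than about 5 ms without any release. That is only a suspicion for your motor, but if it happens, you will see too few long events and overestimate the detachment rate.

To find out, look for brief covariance rises during which the motor bead stays loaded. If there are none, no correction is needed. Otherwise, join events wherever the gap is both shorter than two windows, here 30 ms, and free of any return to baseline force. Do this before removing short events or measuring durations, because discarding fragments cannot restore the attachment they came from.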